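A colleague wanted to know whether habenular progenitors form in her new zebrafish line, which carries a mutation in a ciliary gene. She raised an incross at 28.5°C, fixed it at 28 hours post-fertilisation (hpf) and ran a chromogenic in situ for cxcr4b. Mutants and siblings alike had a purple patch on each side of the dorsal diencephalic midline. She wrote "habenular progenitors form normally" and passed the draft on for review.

The images do not support that sentence. At 28 hpf, paired cxcr4b patches in this region are mainly projection neurons of the pineal. Habenular expression is still absent or confined to a few cells on the left, so a mutant that will never make these progenitors can look just like its siblings.

She should fix another clutch at about 36 hpf, allowing for any developmental delay, and combine fluorescent cxcr4b detection with HuC/D and nuclear staining. In dorsal confocal sections, she should outline the pineal first, then score each flanking habenula. Anatomy must set the boundary, because HuC/D labels neurons in both structures. Absence counts only if essentially all stage-matched siblings have habenular signal and the mutant retina still stains.

She should then confirm with brn3a at 48 hpf, leaving out the adjacent tectum. Losing both markers would support an early progenitor defect, while normal cxcr4b followed by reduced brn3a would suggest a later one. Meanwhile, the draft should read: "Epithalamic expression, probably pineal, is preserved. Habenular progenitor formation remains undetermined."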